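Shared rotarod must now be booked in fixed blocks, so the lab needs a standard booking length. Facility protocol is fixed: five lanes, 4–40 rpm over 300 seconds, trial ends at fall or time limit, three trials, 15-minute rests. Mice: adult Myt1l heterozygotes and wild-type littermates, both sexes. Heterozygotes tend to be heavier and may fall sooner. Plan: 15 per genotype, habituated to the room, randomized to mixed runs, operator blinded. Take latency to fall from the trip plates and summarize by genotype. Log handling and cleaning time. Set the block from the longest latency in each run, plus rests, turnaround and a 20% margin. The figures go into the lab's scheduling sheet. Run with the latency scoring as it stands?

The number I need is how long a run occupies the rotarod. A mouse goes on, the rod accelerates, the mouse drops onto a plate, and the timer stops. The last of the five lanes to finish ends the trial, so I want to know where recorded time could depart from occupied time.

A mouse could cling and ride around instead of falling. The plate would keep counting, which would overstate its coordination, perhaps unequally between genotypes. But the facility protocol ends a trial at a fall or the time limit, so a clinging mouse really is occupying the machine. Stopping the clock at the first passive rotation would make me underestimate the booking.

A mouse could also jump or slip off early, but that rarely affects the longest latency in a run. It could stay on throughout, in which case 300 seconds is the right figure. If it fell without tripping the plate, the operator would see a timer running over an empty lane, and even an unnoticed miss would only lengthen the block slightly.

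Heavier heterozygotes may fall sooner, which would confound a claim about Myt1l and motor function. These summaries only go into the scheduling sheet, though, and the block comes from the longest latency in each mixed run, whichever genotype or sex supplies it.

Thirty mice give me about six runs, so could a later cohort outlast them enough to overrun? The two rests take a fixed 30 minutes, and three trials take at most 15, giving a ceiling of 45 minutes before handling. If my longest latencies were around 200 seconds, I'd get 40 minutes, or 48 with the margin, which already clears that ceiling. Even 150 seconds would give 45 with the margin. The best of five adults would have to do quite poorly for the block to fall short, and then only by a few minutes.

The remaining time goes into loading, retrieving and cleaning, which I'm logging, while room habituation doesn't occupy the rod. The trip plates measure the interval that the booking needs, so I'll run with the latency scoring as it stands.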